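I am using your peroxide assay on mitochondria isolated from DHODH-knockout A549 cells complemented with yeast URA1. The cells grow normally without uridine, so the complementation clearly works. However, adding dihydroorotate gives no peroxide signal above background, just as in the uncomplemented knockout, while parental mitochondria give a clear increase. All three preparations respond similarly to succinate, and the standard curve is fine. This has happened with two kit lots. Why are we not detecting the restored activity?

Most likely the restored activity is not in your mitochondrial preparation. Saccharomyces cerevisiae Ura1 is a soluble cytosolic enzyme that uses fumarate as its electron acceptor, whereas human DHODH sits in the inner membrane and reduces ubiquinone. Ura1 therefore restores pyrimidine synthesis without restoring dihydroorotate-driven mitochondrial peroxide production. Your succinate responses and standards show that the assay is working.

To confirm this:

1. Keep the cytosolic fraction from your next isolation and desalt it. Add about 0.5 mM dihydroorotate and 1 mM fumarate, and follow orotate formation near 300 nm in a UV-transparent plate or cuvette. Include knockout cytosol and a control without fumarate. Expect fumarate-dependent activity only with URA1.
2. If your Ura1 is tagged, blotting both fractions is the quickest check of its location.
3. Add about 1 µM brequinar to parental mitochondria. Loss of the dihydroorotate response confirms that it depends on DHODH.

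If the absorbance signal is too weak, measure orotate formation by LC-MS. To restore the peroxide signal itself, complement with human DHODH, ideally alongside a catalytically inactive version. Keep the URA1 line, as it usefully separates pyrimidine synthesis from DHODH's contribution to the respiratory chain.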